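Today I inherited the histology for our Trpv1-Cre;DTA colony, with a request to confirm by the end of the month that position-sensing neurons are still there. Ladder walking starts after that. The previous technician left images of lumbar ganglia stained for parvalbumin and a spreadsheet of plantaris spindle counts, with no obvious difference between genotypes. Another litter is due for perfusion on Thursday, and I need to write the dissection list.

Copying the old list would mostly sample cells this driver leaves alone. Proprioceptors acquire target-specific gene expression before birth, and those with embryonic Trpv1 supply back muscles and contact the median motor column. Plantaris tells me nothing about them. Even complete loss of the back type would remove only around 10% of L3-L4 proprioceptors, against around 60% at mid-thoracic levels, since the deficit is share times fraction killed.

On Thursday I therefore need T6-T9 and L3-L4 ganglia in separate tubes, from both genotypes, for parvalbumin and Runx3. I also need matched pieces of erector spinae and plantaris for VGLUT1 and neurofilament. I will record raw totals of innervated spindles and tendon organs so that failure to form shows up. Thoracic and lumbar cord will get VGLUT1 and ChAT, with median and lateral column boutons scored separately.

Selective loss would appear as depleted back endings and median column inputs beside normal limb values. The lineage may cover only some back proprioceptors, so I will request a reporter cross to estimate the expected deficit.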